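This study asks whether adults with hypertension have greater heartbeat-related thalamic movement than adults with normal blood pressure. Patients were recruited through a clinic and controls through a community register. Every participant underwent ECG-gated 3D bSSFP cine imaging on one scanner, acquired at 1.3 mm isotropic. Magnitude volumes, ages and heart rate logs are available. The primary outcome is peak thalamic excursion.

We will compare the groups directly using phase-based optical flow. Voxel size would threaten this comparison if either group had been imaged more coarsely than about 1.8 mm, where estimates can rise, possibly because signal changes in mixed tissue and fluid are taken for motion. Both groups were acquired at 1.3 mm, so no resolution adjustment or calibration scans are needed.

Volumes will share one padded matrix. A complex steerable pyramid with six orientations will supply local amplitude A and phase φ. After concatenating five copies of the cycle, we will filter the phase changes Δφ to the first four cardiac harmonics. Displacement u will minimize Σ W·A²(∇φ·u − Δφ)² over all orientations, the two finest levels and a Gaussian window W. Its σ will be 6 mm, or about 4.6 voxels, for everyone.

We will screen the raw movies for global flicker and exclude structures travelling over 1.5 voxels. Peak apparent displacement, in millimetres, will then be regressed on blood pressure group, with age and heart rate as covariates.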